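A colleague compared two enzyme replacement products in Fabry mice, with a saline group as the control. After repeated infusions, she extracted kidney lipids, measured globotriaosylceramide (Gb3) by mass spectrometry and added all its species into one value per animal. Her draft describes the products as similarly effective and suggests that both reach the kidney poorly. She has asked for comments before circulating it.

Adding up every species is where nearly anyone would start, but here it cannot establish either conclusion. Infused α-galactosidase A lowers non-hydroxylated Gb3 in mouse kidney while forms bearing one or two additional ceramide hydroxyls persist. Expect roughly half the total to remain even with an effective product. This shared remainder drags the ratio between products toward one.

The revision should separate the three classes by structure, using the 15.9949 Da added by each hydroxyl, across chain lengths and unsaturation. Any class missing from the acquisition needs a rerun. After correction for internal standard and protein, each animal should have three sums. The main result should be the ratio of geometric means for non-hydroxylated Gb3, with a confidence interval.

A separate table should give 100 × treated/saline for every class and the total. It will show whether the hydroxylated forms really stayed near control levels, and remind readers that they are still stored substrate.

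The delivery claim should be withdrawn, since persistence could reflect poor hydrolysis as well as inaccessible cells.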